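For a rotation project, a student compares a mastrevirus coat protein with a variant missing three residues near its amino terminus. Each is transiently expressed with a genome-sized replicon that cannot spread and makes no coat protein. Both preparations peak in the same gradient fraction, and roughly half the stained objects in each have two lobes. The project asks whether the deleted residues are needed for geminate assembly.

**1. The usual approach is to count pairs and confirm normal banding. Why can this mislead?**

It includes doubles, two distinct isometric shells that can form abundantly on full-length DNA even when the geminate interface fails. Banding mostly reports the ratio of protein to DNA, so a wholly defective variant could pass both checks.

**2. What should the student count?**

After fixing criteria on wild type, she should score identically handled samples blind. Only pairs with a straight boundary across their entire width are geminates (G). Rounded pairs lacking it are doubles (D), lone shells are singles (I), and unclear objects are listed apart. She then reports G/(G + D + I) and G/(G + D).

**3. Which outcomes would answer her question?**

Geminates at the control's frequency mean the deletion is tolerated. Only doubles and singles, beside a control containing geminates, mean it disrupts the interface. Evidence from mutants is thin, so she should check class averages against a known geminate structure. Half-length DNA may not help, because mastrevirus protein may yield no particles with it.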